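Anyone sorting microglia would assume that activated ones stay bright for the surface marker CD11b. Yet I read that in mice developing without the actin regulator Arp2/3, a subset turns dim, for unknown reasons, and risks being discarded.

Likewise, probes called tetramers can miss tumour T cells after vaccination against a self antigen, probably because their receptors bind too poorly. In both cases, a change of state hides a cell's identity.

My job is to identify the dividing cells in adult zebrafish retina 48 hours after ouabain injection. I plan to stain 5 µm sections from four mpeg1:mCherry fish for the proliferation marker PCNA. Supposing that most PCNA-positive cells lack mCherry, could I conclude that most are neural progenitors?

I too would be trusting a missing label in disturbed cells, although disturbance can remove labels. My reporter corresponds to CD11b or the tetramer, and any macrophage lacking it would be filed as a progenitor, inflating the regenerative response.

So I couldn't conclude that. The reporter marks essentially all leukocytes in healthy retina, but misses many apparent macrophages 24–72 hours after lesion, perhaps through delayed or reduced expression. I'll co-stain for the leukocyte protein L-plastin and count every intact nucleus it surrounds, red or not. On neighbouring sections, Mpx staining should show few neutrophils, and H&E should show vacuolated, debris-laden cells, before I call these microglia and macrophages.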